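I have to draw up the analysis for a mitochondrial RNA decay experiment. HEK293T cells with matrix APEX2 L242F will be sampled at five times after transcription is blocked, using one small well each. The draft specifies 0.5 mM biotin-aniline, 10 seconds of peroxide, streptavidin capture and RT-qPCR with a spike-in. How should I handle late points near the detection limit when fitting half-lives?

Before modeling that limit, I should ask why we'd be near it. Our signal depends on a concentration adopted from an assay for something else. A borrowed value can leave a new target poorly recovered, and the smallest samples then disappear first.

Here, 0.5 mM is a legacy of protein labeling. Losing a constant fraction of RNA wouldn't change a decay slope, but it would push late points out of range sooner. Entering them as zero would shorten my half-lives, while keeping only the lucky detections would lengthen them.

I'll therefore amend the labeling first, to 5 mM biotin-aniline. In the matrix of these cells, that recovers significantly more RNA than 0.5 mM, with no sign of poorer specificity and little harm from the probe alone. I'll specify the probe by name, as 5 mM biotin-phenol substantially raises off-target recovery. Every well gets probe for its final 30 minutes at 37°C, then 1 mM peroxide for 10 seconds, three quenches and immediate extraction. I'll try the latest time point under those conditions, and set the fitting window by what remains quantifiable.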